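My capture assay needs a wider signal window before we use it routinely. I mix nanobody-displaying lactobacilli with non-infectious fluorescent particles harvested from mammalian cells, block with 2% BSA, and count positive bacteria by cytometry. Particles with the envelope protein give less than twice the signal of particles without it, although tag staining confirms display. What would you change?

Most people would add more BSA, but albumin does not compete for sugar-binding sites. Your Env-deleted particles retain mammalian glycoproteins that probably bind lectins on the lactobacilli. They can even be stickier than the Env-bearing particles, making a useful binder look poor.

Instead, supplement your PBS and 2% BSA with methyl-α-D-mannopyranoside at 9.7 mg/mL, which is 50 mM, throughout binding. This can lower the Env-deleted signal around fivefold and leave nanobody capture intact. It is unsuitable if the binder targets mannose or you are measuring total adhesion.

Because experience with the sugar is limited, validate it first. Cross both capsid-matched particle stocks with display and empty-vector cells, in both the old and new buffers. Titrate 2.5–20 µL of stock against 3 × 10⁷ cells at constant volume, bind for 4–5 hours at 4°C, then wash, fix, and read.

Adopt the buffer if background falls and capture holds. Keep the empty-vector tubes permanently, and subtract their Env-bearing signal from that of the display strain to estimate what the nanobody contributes.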